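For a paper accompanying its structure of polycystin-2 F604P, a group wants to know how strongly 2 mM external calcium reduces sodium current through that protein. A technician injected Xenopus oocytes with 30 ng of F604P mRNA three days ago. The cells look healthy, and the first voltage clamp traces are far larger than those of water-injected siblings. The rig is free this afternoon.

Most people would record today, with and without calcium, and take the ratio of background-subtracted currents. That is the right approach here.

Early recording causes trouble when the target is wild-type polycystin-2, which can be invisible on days 3–5 and calls for about 90 ng and seven days. F604P is a poor stand-in then, because even its response to polycystin-1 can run the opposite way. This group's subject, however, is F604P itself, and its current is already clear.

The calculation follows from what the amplifier adds together. At each voltage,

I_total = I_mutant + I_background.

Calcium can change both terms, so each bath needs its own background estimate. If W is the mean current of water-injected siblings, the channel contributes I₀ − W₀ without added calcium and I_Ca − W_Ca with it. Each difference is proportional to the number of surface channels, which should barely change during a brief solution exchange. Dividing within one oocyte cancels that number:

Fractional inhibition = 1 − (I_Ca − W_Ca)/(I₀ − W₀).

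The procedure supplies those four quantities.

1. Perfuse buffered 100 mM NaCl and clamp at −50 mV.
2. Deliver 400 ms pulses from −100 to +100 mV, 20 mV apart, and read the current as each pulse ends.
3. Add 2 mM calcium and repeat.
4. Wash out the calcium and confirm recovery, rejecting cells whose leak has drifted.
5. Run the same sequence on water-injected cells today.
6. Calculate inhibition for each oocyte, skipping voltages near reversal, where the denominator approaches zero.
7. Repeat with oocytes from other frogs, and report the mean and spread as properties of F604P.

There is no reason to wait a week or raise the dose. In fact, 60 ng of this mutant can kill most oocytes by day 5. The technician should use the rig this afternoon.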